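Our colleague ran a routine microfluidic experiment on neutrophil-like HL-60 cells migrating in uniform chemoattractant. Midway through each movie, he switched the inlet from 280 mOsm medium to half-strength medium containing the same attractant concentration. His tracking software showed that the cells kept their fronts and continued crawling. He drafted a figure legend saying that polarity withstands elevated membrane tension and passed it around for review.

Establish which inlet solution raises tension before interpreting these movies. Stimulated HL-60 cells can compensate for a drop to 140 mOsm, leaving tether force unchanged. The surviving fronts may therefore reflect a treatment that was too mild. At 70 mOsm, expect tension to rise and fronts to disappear.

Prepare a series from half-strength to quarter-strength medium, all with equal attractant. In an open dish, pull tethers from the same cells before and about five minutes after exchange. Exclude multiple tethers and those surviving beyond 15 seconds, which actin can invade. Apparent tension is F²/(8π²B), where F is static tether force and B is bending rigidity, about 2.7 × 10⁻¹⁹ J. Rerun the chip with the least dilute solution that consistently increases force.

Because strong dilution has side effects, confirm any polarity change using 40% radial stretch, with cells plated on pre-stretched substrate as controls. Reports from other groups are inconsistent, and brief increases at 140 mOsm remain possible, so check the time points that the legend describes.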